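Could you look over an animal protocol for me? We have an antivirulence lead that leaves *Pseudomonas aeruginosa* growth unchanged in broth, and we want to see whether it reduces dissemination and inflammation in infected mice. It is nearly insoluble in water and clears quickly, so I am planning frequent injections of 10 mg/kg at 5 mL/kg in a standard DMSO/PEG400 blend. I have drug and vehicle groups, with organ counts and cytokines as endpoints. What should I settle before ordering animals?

Replace that blend with a vehicle you have shown to be inactive in infected animals. Roughly 35% PEG400 or 8% DMSO prevents *P. aeruginosa* growth, and weaker solutions can slow it. A 5% DMSO/40% PEG400 mixture can also reduce organ burden and inflammation when injected far from the infection. Your vehicle group would then be partly treated, leaving your lead little to improve, and no analysis could retrieve the missing effect. Comparing with untreated mice instead would give the drug credit for the solvent's work.

Here is the order I would follow.

1. Divide dose by dosing volume to get your target, which is 2 mg/mL.
2. Dissolve sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin at 10–20% w/v in sterile water. Add dry compound and stir or sonicate. Check pH and tonicity, sterile-filter the clear solution, and assay its strength and stability.
3. If it will not dissolve, try a carboxymethylcellulose or hydroxypropylmethylcellulose suspension, or corn, sesame or cottonseed oil. None of these may go intravenously.
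4. Grow your challenge strain with each excipient, the complete vehicle and medium alone, keeping nutrients equal. Slower growth counts as a warning.
5. Run the deciding test, which is vehicle against equal-volume saline in infected mice with your intended route, timing and endpoints. Healthy animals cannot reveal masking. Accept the vehicle only if any change is small relative to the effect you hope to detect.
6. Include saline, vehicle and drug groups in the main experiment. If DMSO or PEG proves unavoidable, minimize the total given and size the groups for a smaller treatment window.

The animal evidence is confined to the combined solvents in one intensively dosed burn model. Less frequent dosing may interfere less, and the substitutes have not been cleared by that evidence, which is why your own pilot should decide.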